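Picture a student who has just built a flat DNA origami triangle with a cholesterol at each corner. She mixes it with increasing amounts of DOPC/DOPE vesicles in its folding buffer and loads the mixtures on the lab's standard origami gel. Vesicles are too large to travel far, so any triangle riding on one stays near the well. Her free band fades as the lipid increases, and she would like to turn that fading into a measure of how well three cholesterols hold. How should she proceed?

Magnesium in standard origami buffers bridges DNA to lipids, so bands can fade without any anchoring. Extra NaCl disperses in the wells, where magnesium could restore sticking. She should therefore start again with no magnesium in the sample, vesicles, gel or running buffer. She exchanges the triangles into buffered 500 mM NaCl to keep them folded, prepares matching vesicles, and runs an ice-cooled gel in 0.5× TAE. Labs report mixed outcomes, so when you try this, verify folding by microscopy and confirm that cholesterol-free triangles stay unshifted at your highest lipid concentration.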